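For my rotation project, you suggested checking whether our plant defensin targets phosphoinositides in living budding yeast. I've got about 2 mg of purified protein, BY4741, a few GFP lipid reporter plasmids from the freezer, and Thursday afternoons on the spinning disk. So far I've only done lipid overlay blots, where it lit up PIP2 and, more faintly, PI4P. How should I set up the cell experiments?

I'd film the reporters with propidium iodide present and ask whether the PIP2 probe leaves the membrane before the cell leaks. The order matters because permeabilized cells lose phosphoinositide signals whatever killed them.

Find the dose before using a Thursday. Test twofold dilutions from 40 to about 0.3 µM in 100 µL cultures, using half-strength potato dextrose broth and your imaging medium side by side, since salts suppress many defensins. For imaging, try dilute synthetic medium with 2% glucose. Assuming about 5.5 kDa, you have 360 nmol, and a 100 µL well at 10 µM uses just 1 nmol. Freeze small aliquots in low-binding tubes.

Meanwhile, sequence the plasmids and transform BY4741. Ideally you want PH(PLCδ1) for PIP2, P4C or Osh2 PH for PI4P, and Lact-C2 as a phosphatidylserine comparison. Use the first Thursday to check localization and bleaching.

Settle log-phase cells on concanavalin A-coated glass with 2 µg/mL propidium iodide. Record a two-minute baseline, add buffer or defensin at 0.5, 1 or 2 times the minimum inhibitory concentration, and image the midplane every 20 to 30 seconds for 30 minutes. Measure the ratio of rim to cytosol in at least 30 cells per condition on three days, aligning traces to dye entry. Azide plus 2-deoxyglucose, 10 mM each without glucose, is a positive control for probe loss, and melittin shows what leakage alone does.

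Early PIP2 probe loss with Lact-C2 retained supports targeting. An unchanged rim is inconclusive, because the defensin must reach the inner leaflet and compete with the probe, and tandem PH domains are especially hard to displace. In that case, you could lower PIP2 partway with galactose-induced, myristoylated PI3K p110α and look for more displacement than in a kinase-dead control, though this may fail if the defensin needs PIP2 to enter.

For independent evidence, request a temperature-sensitive mss4 strain and its parent now, and test whether lowering PIP2 protects against a short defensin exposure. That is also your fallback if entry and leakage are too close to separate. Save about 300 µg for liposome sedimentation with charge-matched controls, since overlays often misjudge specificity.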